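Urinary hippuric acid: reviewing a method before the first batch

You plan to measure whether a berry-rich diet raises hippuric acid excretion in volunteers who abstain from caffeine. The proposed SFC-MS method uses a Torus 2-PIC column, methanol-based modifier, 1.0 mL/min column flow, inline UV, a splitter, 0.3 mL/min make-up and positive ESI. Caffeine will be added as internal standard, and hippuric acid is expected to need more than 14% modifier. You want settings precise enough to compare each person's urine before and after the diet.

**Usual approach and its fault.** Most analysts would start at 2% modifier to retain caffeine and rely on make-up flow for a steady spray. On this setup, that leaves caffeine with an area RSD near 15%, which feeds into the hippuric acid ratios. Retention times remain stable and give no warning. The spray is thought to pulse while CO2 dominates the mobile phase.

**First action.** Set the initial modifier to about 10%. This shortens the gradient and, anecdotally, cuts the scatter without spoiling separation. During development, simply make the change. If it would trigger revalidation, run the check first.

**Check.** Use a spiked urine pool, because the problem's reach in biological samples is not known. Confirm that the unspiked pool is free of caffeine.

1. Acquire MS and UV for six injections at a 2% start and six at about 10%.
2. Tabulate area RSDs (standard deviation divided by mean, times 100) for caffeine and hippuric acid, by detector and by start.
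3. Look for scatter limited to caffeine in MS, which points to trouble at the MS end.
4. Verify that 10% lowers it and that the earliest peaks you need remain separate.

**Acting on the result.**

- If UV areas also vary, or 10% brings no gain, inspect the diluent, injection volume, points per peak and integration.
- If there is early scatter but resolution requires a low start, try a standard eluting with the analyte, such as isotope-labelled hippuric acid. Test its precision, since an improvement cannot be assumed.
- If 2% is already precise, retain it.
- If 10% reduces the early MS scatter and resolution survives, use 10% for all the before and after samples.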